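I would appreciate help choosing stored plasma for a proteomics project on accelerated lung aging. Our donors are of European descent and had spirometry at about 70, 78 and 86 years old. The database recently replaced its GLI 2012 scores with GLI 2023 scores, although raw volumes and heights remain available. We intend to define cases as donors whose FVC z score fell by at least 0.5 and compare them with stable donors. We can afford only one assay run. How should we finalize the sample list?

Check whether case status survives a change of reference before thawing anything. A donor who follows the 2012 age curve drifts downward in GLI 2023 z score, so your rule could select people, especially women, because of the equation.

Across later life, GLI 2023 relative FVC decline is roughly a third smaller in women and a quarter smaller in men. Its constant group weights apparently let the increasingly European reference sample flatten the curve. At average height, it even passes the old European prediction at about 78 in women and 91 in men, lowering percent predicted thereafter.

Compute both predictions at every visit and mark the crossovers by sex and height. Compare each donor's annual percentage loss with 100 × [P(age) − P(age + 1)] / P(age), where P is each equation's predicted volume. Then reapply your 0.5 rule using GLI 2012 Other, which retains the earlier trajectory.

Prioritize donors classified alike both ways, match on age and sex, and report the disagreements. Which curve better reflects healthy aging remains unsettled.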